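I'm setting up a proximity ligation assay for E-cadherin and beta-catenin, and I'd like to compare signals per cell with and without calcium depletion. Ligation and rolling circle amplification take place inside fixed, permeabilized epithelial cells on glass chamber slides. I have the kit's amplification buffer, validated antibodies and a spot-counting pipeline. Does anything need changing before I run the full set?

**Best answer:** Nothing you describe calls for a change. The time to worry about ordinary amplification buffer is when circles are captured directly on streptavidin-coated glass through biotinylated primers. Products growing there spread out, become dim and develop several intensity peaks, which breaks the link between circles and spots. Adding 15% PEG 4000 to the reaction is the remedy for that format.

Your circles are amplified within fixed cells. The glass only supports the specimen, and the DNA is not growing on an exposed streptavidin coating. The evidence on PEG in cellular proximity ligation is limited, but it points to no gain. A spare pair of wells with and without it would let you check, should you wish.

Go ahead with the kit buffer and its recommended incubation. Include controls that omit each primary antibody, keep exposure and detection thresholds the same for both treatments, and make sure the signals are sparse enough to separate. Then compare spots per cell across independent cultures, treating the result as a relative measure of proximity.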